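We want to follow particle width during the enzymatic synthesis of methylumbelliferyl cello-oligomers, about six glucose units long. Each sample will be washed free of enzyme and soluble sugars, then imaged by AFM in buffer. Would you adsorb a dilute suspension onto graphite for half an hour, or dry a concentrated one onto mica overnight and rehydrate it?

Continued growth overnight is the obvious objection, but your washing removes the enzyme and its substrates.

The larger issue is that these routes offer a self-assembled material two different surfaces. Each may capture different particles or reorganise them, so the routes needn't measure the same thing.

With a p-nitrophenyl label, graphite yields soft, round, poorly tracked objects, whereas mica yields rigid sheets of deceptively similar height. Your label might behave differently, but if it doesn't, the quick route could bury the growth trend beneath unreliable widths while thickness looked normal.

I'd take mica, as one should for p-nitrophenyl sheets, after checking one of your batches on both supports. Apply 60 µL at 4 mg/mL to 1 cm² of freshly cleaved mica. Dry for 16 hours, rinse with water, and image in 50 mM sodium acetate, pH 5.0. The dilute, never-dried version is untested. If isolated sheets give matching trace and retrace, prepare every time point this way.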